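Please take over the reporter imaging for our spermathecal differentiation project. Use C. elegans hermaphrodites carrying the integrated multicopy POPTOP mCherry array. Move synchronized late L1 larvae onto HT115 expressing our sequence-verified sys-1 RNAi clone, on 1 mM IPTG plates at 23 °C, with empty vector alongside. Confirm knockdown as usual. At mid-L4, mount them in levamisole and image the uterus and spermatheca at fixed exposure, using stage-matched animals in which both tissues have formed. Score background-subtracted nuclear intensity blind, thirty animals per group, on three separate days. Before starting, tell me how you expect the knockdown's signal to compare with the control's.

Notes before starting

POPTOP depends on POP-1 bound at its TCF sites with SYS-1 as coactivator, so less SYS-1 ought to mean less transcription. What I'll actually measure, though, is mCherry accumulated by mid-L4, roughly a day after transfer at 23 °C, and I need to be sure the difference will be visible by then.

mCherry is stable, so could protein made before the RNAi takes hold hide the drop? That would worry me in cells that had already stopped dividing. But the somatic gonad has only about a dozen cells at the end of L1, and the uterus and spermatheca arise through several further divisions, mostly in L3 and early L4. Early protein will be heavily diluted, and most of what I image will have been made after feeding has had time to work. Carryover should only raise the floor a little.

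The repetitive array could also lose expression on RNAi food, since transcripts from the vector can silence transgenes sharing backbone sequence. However, the controls eat the same backbone for the same period, and exposure lasts less than a generation. I see little room there for a misleading difference, let alone a reversal.

Then there's which animals get scored. Losing sys-1 early disrupts the Z1 and Z4 divisions, and requiring both tissues could leave me with only escapers. Starting in late L1 largely avoids that, because those divisions are over before the protein is depleted. Later fate decisions may still shift, and excluding the worst gonads could shrink the effect. Even so, such shifts should favour the daughter fate with low Wnt output, which also dims the reporter.

I'll tell them to expect lower nuclear mCherry in the knockdown than in empty vector, in both uterus and spermatheca, with residual signal and some overlap between animals. I'm fairly confident of the direction and much less so of the size. I'll run the protocol as written.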